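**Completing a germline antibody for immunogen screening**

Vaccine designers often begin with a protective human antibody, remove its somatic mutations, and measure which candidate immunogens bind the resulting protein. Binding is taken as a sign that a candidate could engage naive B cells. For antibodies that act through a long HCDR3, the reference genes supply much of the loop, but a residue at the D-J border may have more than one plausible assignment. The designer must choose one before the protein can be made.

The choice should reflect the people to be vaccinated. Ancestral reconstruction recovers one recombination event, but across a population, trimming, nucleotide addition and J sequence can favor a residue found in neither the mature antibody nor its D gene. Retaining the mature residue may also exaggerate binding.

The remedy is to count what unexposed people actually produce. After reverting clearly templated positions, write a pattern spanning the D motif to the anchored, J-encoded end of HCDR3. Retain the spacing, permit germline or mature residues at mutated D positions, and place a wildcard at the doubtful site. Search very deep repertoires from several donors, starting at the antibody's loop length and leaving the V-D junction unrestricted. With each clonotype counted once per donor, a residue's frequency is its count divided by all matches. Adopt the most frequent, whatever the cost in affinity.

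A convincing winner recurs among donors and survives the removal of any one, whereas scant or nearly equal counts leave the matter open. The practice rests on little evidence, so promising immunogens still need testing against many natural junctions.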